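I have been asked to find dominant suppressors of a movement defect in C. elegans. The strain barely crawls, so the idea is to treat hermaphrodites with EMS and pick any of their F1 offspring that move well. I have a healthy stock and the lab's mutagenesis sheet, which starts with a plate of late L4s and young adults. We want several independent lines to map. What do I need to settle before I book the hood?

The parents' age matters most, and I should treat L2s. An ethylated guanine may go through several replications before it mispairs. With old parents, the mutation can therefore become fixed inside the F1 embryo, giving me a worm that crawls well but has nothing to pass on. Young larvae give it time to become fixed in the parent's dividing germline.

I will hatch bleached eggs overnight without food, feed the larvae, and treat after their first molt. Wild type is L2 about 16–24 hours after feeding at 20°C, but my strain may lag, so I will watch a pilot plate for the pause in pumping.

Will I drown in siblings? Probably not, since delayed fixation usually keeps clones to a handful. I will spread the parents widely, single several candidates per positive plate, and count one line per plate once its F2 shows suppression.

Adults are clearly a poor choice, though the evidence against L4s is thinner. My check is transmitting candidates divided by fertile candidates. If that is low, I will treat earlier.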